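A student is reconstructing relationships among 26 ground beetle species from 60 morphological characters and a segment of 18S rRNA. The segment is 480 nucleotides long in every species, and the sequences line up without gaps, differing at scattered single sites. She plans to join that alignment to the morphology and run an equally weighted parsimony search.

Question 1. When can morphology distort an rRNA alignment?

This can happen when length-variable fragments are submitted unaligned and a program such as POY chooses alignment and tree together. Several gap placements are then plausible, and the search may select those that suit the morphological tree, masking conflict. In that situation, one fixes structurally established positions, optimizes only ambiguous regions and separates non-homologous helices.

Question 2. Do the beetle data offer that opportunity?

They do not. The sequences have one length and align without gaps, so the correspondence of sites is already clear. There are no expanded loops or extra helices to place, and her columns stay the same on every tree. Dividing the segment by secondary structure would add work for little benefit.

Question 3. How should she proceed?

She should follow her plan, concatenating the 480 sites with the 60 characters, giving each a weight of one and searching for the shortest trees. Ordinary bootstrap or jackknife resampling can assess support, and separate searches of the two partitions can show where they disagree.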